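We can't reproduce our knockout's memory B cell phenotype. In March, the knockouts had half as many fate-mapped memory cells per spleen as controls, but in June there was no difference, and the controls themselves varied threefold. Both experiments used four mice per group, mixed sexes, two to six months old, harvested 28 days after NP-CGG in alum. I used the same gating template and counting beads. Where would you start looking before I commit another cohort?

I would start with variation between the mice, especially age. With four per group and a threefold spread among controls, you could easily miss a twofold effect or see one by chance, so neither experiment settles the question.

Plot every mouse by age, sex, litter and cage, then check these possibilities in order.

- Background labeling may be swamping the response. If your fate mapper is constitutive, it labels cells from responses throughout life, so counts may rise with age regardless of immunization. Aicda-cre can also label developing B cells, whose naive descendants may outnumber true memory even in young mice. This varies between labs and reporters, so compare labeling in your T2 transitional and mature non-germinal-center cells. Similar percentages suggest mostly developmental labeling, which excluding transitional cells won't remove. The fix is to match ages and count NP-binding cells with memory markers. If your mapper is inducible, compare tamoxifen dosing and labeling efficiency.

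- Immunization may have been uneven. Compare antigen lots, NP conjugation ratios and alum preparation, and measure anti-NP IgG1 in any saved serum. Low titers in the controls with few memory cells would point here. Alum settles quickly, so remix before each injection.

- Cell recovery may have varied. If memory frequencies among B cells are steady but totals swing, look at spleen dissociation and bead mixing, since beads cannot correct for earlier losses. Also inspect the gates blind to genotype, because a fixed template doesn't follow staining shifts.

For the next cohort, use littermates aged 8 to 12 weeks, balanced by sex, with genotypes cohoused and reconfirmed at harvest. Immunize from one preparation at your usual dose, typically 50 to 100 micrograms intraperitoneally, and keep day 28. Plan on roughly eight to ten per genotype, refining that from your log-transformed variance, plus two or three alum-only controls.

Choose NP-binding, reporter-positive, CD38-positive, GL7-negative B cells per spleen as the primary endpoint beforehand. Also require a switched isotype or CD73, CD80 or PD-L2, accepting the loss of marker-negative memory. Acquire enough for at least 100 to 200 such events in controls, usually several million cells. Save serum and count germinal center cells too, so you can distinguish a weak overall response from a memory defect. If that cohort's confidence interval excludes a halving, I would let the March result go.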